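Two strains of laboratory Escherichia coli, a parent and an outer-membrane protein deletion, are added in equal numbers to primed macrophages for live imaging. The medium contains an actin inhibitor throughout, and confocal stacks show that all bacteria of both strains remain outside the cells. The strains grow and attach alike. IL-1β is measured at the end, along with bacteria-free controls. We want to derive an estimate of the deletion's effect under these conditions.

Write release as R = B + E + f(N), where B is background, E is the response to external bacteria, and f(N) is the response to N ingested bacteria, with f(0) = 0.

When phagocytosis operates, equal inputs can yield different N, letting extra ingestion conceal lower potency. Here nothing enters, so N = 0 and R − B = E.

The ordinary ratio, (mutant R − B) / (parent R − B), therefore estimates relative extracellular stimulation without any load adjustment. Calculate it per independent experiment, provided parent release clearly exceeds background, and report its confidence interval.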